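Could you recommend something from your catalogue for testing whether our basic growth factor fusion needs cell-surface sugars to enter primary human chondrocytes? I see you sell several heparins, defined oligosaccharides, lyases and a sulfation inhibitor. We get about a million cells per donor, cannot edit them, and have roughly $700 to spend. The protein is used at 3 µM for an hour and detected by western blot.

I'd choose ordinary unfractionated heparin sodium plus heparinase III, adding chondroitinase ABC if the budget allows, since chondrocytes are rich in chondroitin sulfate. Heparin tests competition, while the enzymes test whether the cells' own sugars matter. Skip the oligosaccharides, and keep chlorate as a cheap, less specific fallback.

Six wells of 150,000 cells cover no protein, protein alone, heparin (100 µg/mL), each enzyme, and both together. Start with 10 mIU/mL heparinase III and 0.1 U/mL chondroitinase for two hours at 37 °C without serum, keeping them present during uptake. Check units before ordering, as one international unit of heparinase is about 600 conventional units.

Trypsinise before lysis so that surface protein doesn't count as entry, and aim for three donors. If nothing changes, confirm digestion with a stub antibody.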